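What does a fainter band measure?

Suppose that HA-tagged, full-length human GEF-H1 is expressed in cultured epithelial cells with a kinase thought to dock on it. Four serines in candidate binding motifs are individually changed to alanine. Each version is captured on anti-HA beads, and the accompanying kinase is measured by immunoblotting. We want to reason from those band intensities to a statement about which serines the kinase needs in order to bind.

The beads collect a mixture of GEF-H1 molecules. Some are phosphorylated at S886, which holds the protein inactive on microtubules, and the rest are not. As a simplified model, assume that only the rest bind, and that binding is far from saturation. Then

R = c × a × (1 − p),

where R is partner signal divided by precipitated bait, c is a detection constant, a is intrinsic binding strength and p is the phosphorylated fraction. Comparing mutant m with wild type w gives

R(m)/R(w) = [a(m)/a(w)] × [(1 − p(m))/(1 − p(w))].

Reading this ratio as contact strength assumes that p never changes. But it can: S399A raises S886 phosphorylation and thereby suppresses IKKε binding, although S399 is dispensable for that interaction. Equal expression cannot separate the two factors.

Introducing S886A sets p to zero. Provided it does not alter the candidate's own contribution,

R(double)/R(S886A) = a(m)/a(w).

The denominator must be S886A, since removing inhibition may itself increase binding. The procedure follows from these two ratios.

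1. Verify the numbering of S886 in your isoform.
2. Build wild type, S886A, four singles and four doubles, making ten constructs.
3. Process them together and detect HA, kinase and phospho-S886. The S886A lane controls for antibody specificity.
4. Calculate both ratios for each serine, and divide phospho-S886 by bait to see whether p rose.
5. Interpret a low first ratio, a second near one and increased phosphorylation as probable regulation. If the second improves only partly, both factors may contribute. If both are equally low, a contact is plausible once misfolding is ruled out.
6. Examine another partner and downstream signalling separately, since R describes only this interaction.

Treat the algebra as a guide to design. The supporting evidence is mostly qualitative and comes from overexpressed protein, and it does not explain why phosphorylation rises.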